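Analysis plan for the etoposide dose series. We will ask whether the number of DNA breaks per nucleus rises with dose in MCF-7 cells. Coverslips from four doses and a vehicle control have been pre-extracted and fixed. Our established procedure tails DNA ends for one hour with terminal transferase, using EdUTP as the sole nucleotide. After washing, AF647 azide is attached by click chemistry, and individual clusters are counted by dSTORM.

We will retain the one-hour reaction. Overnight incubation with excess dye nucleotide is called for when the transferase must incorporate a bulky fluorescent substrate, which natural dNTPs probably outrun, leaving some tails invisible. Here the enzyme receives only a small analogue, and the fluorophore arrives after tailing has finished. Every tail therefore contains clickable bases. We will include the usual no-enzyme coverslips, subtract their cluster counts and compare each dose with vehicle. Results will be reported as relative numbers of labelled sites, since absolute detection efficiency is unknown.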